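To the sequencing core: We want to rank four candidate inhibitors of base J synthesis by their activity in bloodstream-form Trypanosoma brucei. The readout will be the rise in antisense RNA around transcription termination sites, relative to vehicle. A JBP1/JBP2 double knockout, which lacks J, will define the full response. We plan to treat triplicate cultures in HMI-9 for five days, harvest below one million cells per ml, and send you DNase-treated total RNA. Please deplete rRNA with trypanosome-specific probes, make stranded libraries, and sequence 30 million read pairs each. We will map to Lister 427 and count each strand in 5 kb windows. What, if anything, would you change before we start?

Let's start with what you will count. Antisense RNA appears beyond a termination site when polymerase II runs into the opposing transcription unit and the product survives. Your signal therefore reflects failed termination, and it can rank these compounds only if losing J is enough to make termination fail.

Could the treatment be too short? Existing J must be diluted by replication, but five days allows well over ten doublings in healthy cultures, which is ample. Next, would the RNA that responds to J stand out in the libraries you have ordered? Depletion and poly(A) selection sample different populations. If the responsive transcripts lack tails, selection would discard them. If they have tails and sit among plentiful untailed antisense, depletion would bury them. Your knockout would expose either failure, but only after you had paid for the sequencing.

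Nothing in the design decides between those cases, so here one has to rely on what has been found experimentally. In bloodstream forms, removing J generally raises antisense around termination sites in poly(A) libraries, while depleted libraries look much like wild type. That knowledge has a narrow base, and it does not establish whether the rise reflects readthrough alone or also processing and stability. For ranking inhibitors against a J-null line, however, you mainly need a signal that follows J loss.

I would replace rRNA depletion with stranded poly(A) selection for every sample, and express each compound's effect as a fraction of the knockout response at the responsive termination sites. Have the core process the knockout and vehicle samples as a first batch, to verify the peaks. I am fairly confident they will appear, but cannot predict how large partial responses will be.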